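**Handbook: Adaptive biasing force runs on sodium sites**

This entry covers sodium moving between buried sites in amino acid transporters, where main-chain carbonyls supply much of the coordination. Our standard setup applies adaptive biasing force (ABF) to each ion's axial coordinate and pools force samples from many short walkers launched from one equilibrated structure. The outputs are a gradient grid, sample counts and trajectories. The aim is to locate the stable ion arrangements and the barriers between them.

1. **Inspect each walker's side-chain dihedrals, including those of residues that donate only a carbonyl.** An outward-facing side chain can steer that carbonyl. If it rarely rotates, ABF averages forces over the wrong rotamer proportions and can flatten a true minimum, even with uniform sample counts. If all these dihedrals interconvert many times per walker, keep the standard setup.

2. **For a slow dihedral, run a complete ABF calculation in each rotamer.** This step matters most. Give every walker in a set the same restraint, just sufficient to prevent crossings. Never share gradients between sets, because that restores the mixture.

3. **Calculate free energy along the dihedral with the sites vacant, singly loaded and doubly loaded.** Loading can change the preferred rotamer. Launch from each basin, and extend runs that disagree.

4. **Label each ion surface with its rotamer.** Each integration has an arbitrary constant, so absolute heights cannot be compared.

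5. **Confirm reciprocity.** A loading state stabilized by one rotamer should shift the population toward it. Evidence for this coupling across proteins is thin, so test each new transporter.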